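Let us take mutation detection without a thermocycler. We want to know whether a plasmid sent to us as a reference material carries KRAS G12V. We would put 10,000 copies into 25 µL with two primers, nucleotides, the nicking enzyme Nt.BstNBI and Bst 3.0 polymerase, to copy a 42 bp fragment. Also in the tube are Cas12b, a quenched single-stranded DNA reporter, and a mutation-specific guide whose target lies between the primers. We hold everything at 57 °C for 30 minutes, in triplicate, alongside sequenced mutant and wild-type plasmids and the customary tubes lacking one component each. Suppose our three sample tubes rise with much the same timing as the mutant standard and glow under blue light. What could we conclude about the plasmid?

The signal depends on two successive events. The nicking enzyme and polymerase amplify the KRAS fragment, and Cas12b then cuts the reporter if its guide recognises the product. The question is whether anything else in the tube could produce the same glow.

Bst polymerase with a nicking enzyme readily makes nonspecific DNA, even without template. That would be serious with an intercalating dye, but this reporter requires Cas12b activation. Because the guide's target lies between the primers, primer dimers should not contain it, and random products are unlikely to supply enough matching sequence to keep pace with 10,000 genuine copies. The other components offer little alternative route: Nt.BstNBI needs a double-stranded recognition site, Bst 3.0 lacks exonuclease activity, and 57 °C suits both these enzymes and a thermophilic Cas12b. Reporter breakdown or contaminated reagents would also light up the no-template tube.

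A more pertinent risk is that the guide tolerates the single mismatch in wild-type KRAS, especially once amplicon is abundant. To mislead, however, wild type would have to rise almost as quickly as mutant. The sequenced wild-type plasmid, at the same input, tests exactly this, so such a failure would be visible in the run.

Provided that the wild-type and omission tubes stay at or near baseline, three sample tubes rising with the mutant standard support the straightforward conclusion that the plasmid carries KRAS G12V. The similar timing is compatible with a similar number of mutant copies, although it is not a precise measurement. The result does not establish the sequence of the rest of the plasmid or exclude some admixed wild type, but neither is needed to answer whether the mutation is present.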